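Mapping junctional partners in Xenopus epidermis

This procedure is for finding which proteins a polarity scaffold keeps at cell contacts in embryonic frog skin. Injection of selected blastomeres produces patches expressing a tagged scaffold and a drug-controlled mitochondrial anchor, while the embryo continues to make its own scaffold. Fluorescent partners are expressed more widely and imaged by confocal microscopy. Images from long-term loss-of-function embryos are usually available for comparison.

Steps 2 and 3 matter most, because when and where you look can decide whether you see any effect.

1. Test the tagged scaffold with and without the endogenous pool, at several expression ratios. Sudden trapping can dismantle shared complexes, so native protein does not ensure rescue. Locate that protein by staining, since its abundance on a blot says little about function.

2. Find the shortest drug exposure that clears junctions, fix at that point and continue hourly, adding earlier samples in your pilot. A released partner may return within an hour. Long-term depletion may show no release at all, so it cannot replace the first sample. Record polarity separately, because reattachment need not restore it.

3. Profile the tissue around every patch. Disruption can pass into cells without the tagged scaffold, making them misleading controls. Measure a cytoplasmic circle of fixed area, excluding membranes, in each successive cell. Keep opposite sides separate to preserve directional effects, average per embryo and select references only where values have reached baseline.

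4. Include vehicle-treated embryos, drug-only embryos and treated embryos with the anchor but no target. These reveal leakiness and effects of the induction itself.

5. Photobleach several partners, because a protein can look correctly placed while exchanging faster. Use stable amount = prebleach intensity × (1 − normalized recovery plateau).

6. Remove the scaffold a second way, such as by induced cleavage, to expose artifacts of the anchor. Confirm that total partner levels, junctional cadherin and the cytoskeleton are preserved, since degradation or failing contacts could mimic specific release.

These precautions derive from Dishevelled in the fly pupal wing, and the mechanism is unsettled. Establish dominance, spread and recovery time in frog skin for each tool. A protein that functions independently of multivalent assemblies may be fully covered by its untagged pool.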